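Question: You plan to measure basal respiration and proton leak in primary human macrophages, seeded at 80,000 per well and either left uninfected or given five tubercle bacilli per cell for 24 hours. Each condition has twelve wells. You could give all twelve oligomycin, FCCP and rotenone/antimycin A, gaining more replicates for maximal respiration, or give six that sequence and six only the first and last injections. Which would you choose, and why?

Model answer: The first design measures its background only after the cells have been strongly perturbed, then applies it to readings taken beforehand. Whenever a procedure changes its own background, that change is carried into every value corrected with it. Replication cannot help, because all the replicates share the error.

Here the perturbation is FCCP followed by rotenone/antimycin A. In macrophages with this bacterial load, it can raise the supposedly non-mitochondrial rate, probably by provoking an oxidative burst. Too much is then subtracted, exaggerating suppression by infection. If the final rate exceeds baseline, basal respiration and leak both become negative.

I would choose the second design, because those parameters need a non-mitochondrial rate from wells never exposed to FCCP. These six wells should share the plate and receive vehicle when the others get FCCP. For each condition separately, I would average their normalized minima after rotenone/antimycin A. Subtracting that figure from the last baseline rate gives basal respiration, and subtracting it from the lowest rate after oligomycin gives leak.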